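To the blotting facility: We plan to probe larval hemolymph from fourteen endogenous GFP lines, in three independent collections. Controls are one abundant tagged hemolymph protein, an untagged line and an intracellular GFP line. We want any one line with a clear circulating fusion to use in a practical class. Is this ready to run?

Reply: Screening many unknowns beside one strong positive leaves the miss rate unmeasured. That causes trouble when blanks are counted as evidence, because overlooked proteins then pass for absent ones. These blots can miss half or more of circulating proteins, so a candidate list judged this way can look much worse than it is.

You, however, need just one line that blots well. Some real circulating proteins may be missed, but a fusion that you can't see would be useless to the class anyway.

Go ahead as written. Choose the clearest band that runs at the expected fusion size in all three collections, is absent from the untagged lane and exceeds the leakage control.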